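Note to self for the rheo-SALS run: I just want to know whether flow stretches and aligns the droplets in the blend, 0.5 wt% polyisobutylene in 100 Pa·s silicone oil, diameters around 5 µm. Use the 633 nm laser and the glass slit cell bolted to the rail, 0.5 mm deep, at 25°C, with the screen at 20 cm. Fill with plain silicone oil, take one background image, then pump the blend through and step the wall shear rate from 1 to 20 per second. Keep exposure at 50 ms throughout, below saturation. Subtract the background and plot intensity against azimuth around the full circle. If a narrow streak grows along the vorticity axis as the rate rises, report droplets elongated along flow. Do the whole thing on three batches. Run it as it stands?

The first issue is whether these rates deform such small droplets. With a typical interfacial tension of 2.5 mN/m, the capillary stress on a 2.5 µm radius is about 1,000 Pa, while the wall stress runs from 100 to 2,000 Pa. The capillary number therefore rises from 0.1 to 2, spanning slight distortion to strong stretching. Droplets near the midplane stay rounder, but that only dilutes the signal. Breakup, or a polyisobutylene much more viscous than the oil, could weaken the streak, but neither would produce a false one.

The optics also fit. Droplets of 5 µm scatter mainly within about 9 degrees, or 3 cm from the beam on the screen. Looking through the slit depth shows the plane of flow and vorticity, where objects lengthened along flow give a pattern narrowed in that direction, leaving a streak along vorticity. Multiple scattering is less negligible than 0.5 wt% suggests, since an assumed scattering efficiency of 2 gives an optical depth near 1.5. That would compromise precise aspect ratios, but rescattering blurs an orientation without inventing one.

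Strings of round droplets could also give a streak, but the mean spacing is nearly five diameters and the oil should be close to Newtonian at these rates, so little drives chaining. Flare from the slit edges could lie along the same axis, but in a bolted cell at fixed exposure it should not grow with rate. The single background does leave out the effect of pressure, which drops by about 0.8 bar per centimetre of slit at the top rate. However, slight window bowing acts as a very weak lens and should affect only the region beside the direct beam, far inside the droplet pattern. Motion during 50 ms is harmless too, because translation averages the speckle without moving its envelope.

Run it as it stands. A vorticity streak that grows with rate in all three batches would support elongation along flow with high confidence.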